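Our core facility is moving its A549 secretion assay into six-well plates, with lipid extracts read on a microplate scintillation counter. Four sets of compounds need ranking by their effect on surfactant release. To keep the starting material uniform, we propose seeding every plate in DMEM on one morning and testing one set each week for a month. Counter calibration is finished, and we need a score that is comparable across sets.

Start with what reaches the counter. Labelled lipid in a well's medium, L, is approximately P × s + D, where P is cell protein, s is secretion per unit protein and D is lipid lost from dying cells. The measurable quantity is therefore:

L/P = (lipid counts/mL × medium volume)/P ≈ s + D/P.

Comparing sets requires a similar untreated s and a small D. A single seeding breaks both conditions. Without passage, s crests at about one week and then falls, while death becomes substantial by two weeks. Dividing by a same-day control cannot restore lost function. Nor can surfactant protein A certify older plates, since it rebounds while secretion stays poor.

Hence each set needs its own seeding, seven days before collection. Use about 29,000 cells per well in low-glucose DMEM with 10% serum, and feed on day 3. Supply compounds and 0.5 µCi/mL carbon-14 acetate without serum for the last 48 hours. Score each compound as its L/P divided by the vehicle's.

Confirm low death with annexin V and propidium iodide in nonradioactive wells. The optimum is only loosely established, so first pilot 4-, 7- and 10-day cultures in these plates.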